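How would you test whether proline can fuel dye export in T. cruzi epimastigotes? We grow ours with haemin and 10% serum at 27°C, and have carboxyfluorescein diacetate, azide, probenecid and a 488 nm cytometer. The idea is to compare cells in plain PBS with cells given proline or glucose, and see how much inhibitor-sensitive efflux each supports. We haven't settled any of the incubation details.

Best answer: When details are left open, the culture recipe tends to fill them in. But that recipe was developed to yield cells over days, whereas you need a process to go far enough in minutes for its interruption to show. If it barely gets going, "switched on" and "switched off" give much the same reading.

In your experiment, the inhibitors are the switch and 27°C is the likely hand-me-down. Probenecid and azide both have slight effects on dye retention there. You could decide that proline supports no inhibitor-sensitive export when you had little chance of seeing any.

Choose the assay temperature separately from the growth temperature. Both inhibitors show up much better at 37°C, probably because uninhibited cells pump dye out sooner. Make 37°C your main arm and run 27°C beside it. I can't say how proline will behave, so use glucose, which boosts efflux at either temperature, as the positive control.

Give a million cells 30 minutes with 5 µM dye, set some aside on ice to check loading, then spin and allow 30 minutes in prewarmed, dye-free buffer with the same fuel. Start probenecid at 7.5 mM in both steps, confirming with the glucose tubes that it works in PBS. For the energy-depleted baseline, pretreat for an hour with 40 mM azide in plain PBS. Compare every tube with a control from the same buffer and temperature, and verify that each treatment leaves cells alive at 37°C.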